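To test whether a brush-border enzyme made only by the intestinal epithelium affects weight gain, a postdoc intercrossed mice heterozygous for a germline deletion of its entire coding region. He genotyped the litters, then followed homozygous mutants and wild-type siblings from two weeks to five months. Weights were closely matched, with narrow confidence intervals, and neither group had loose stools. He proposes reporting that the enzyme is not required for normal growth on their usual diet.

His reading is sound. Normal health can mislead when a gut knockout relies on a Cre driver that misses some crypts, because the surviving normal tissue may support the whole mouse. Evidence for that varies among labs, so anyone using Villin-Cre should check by staining and counting protein-positive crypts.

These mutants, however, inherited two deleted copies. Every cell lacks the gene, and there is no recombination step for a crypt to escape. He should report the sibling comparison as planned, with its confidence intervals, for the diet and ages examined.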